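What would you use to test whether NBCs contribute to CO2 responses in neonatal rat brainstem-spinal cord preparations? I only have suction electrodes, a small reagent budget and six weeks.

I'd use S0859 and ask whether it changes the CO2 response of C4 ventral root bursts, with a control for GABA-A block. Suction electrodes are all you need for that.

Use P0 to P3 pups at 26 to 27°C, with 26 mM bicarbonate aCSF and a consistent rostral cut that spares the parafacial region. After 30 minutes of settling, switch from 5% to 8% CO2 for 10 minutes and allow recovery. Apply 50 µM S0859 for 30 minutes, then repeat the challenge. Interleave DMSO preparations on the same schedule, because responses can run down. Make the change in burst frequency your primary endpoint, with integrated amplitude secondary, and aim for eight pups per group across several litters.

Spend the first week getting two reproducible responses without drug. If they are weak, step from 2% to 8% instead. Pre-equilibrate both reservoirs, use gas-tight tubing and measure pH at the bath, since CO2 escapes readily through silicone. Recirculating 20 to 30 ml per gassed reservoir keeps the drug affordable. That leaves four weeks for recording and one for analysis.

At this dose S0859 can block GABA-A receptors in cultured neurons. That is uncertain in brainstem, but these receptors modulate the rhythm, so run some preparations in 10 µM gabazine throughout. If respiratory bursts stay readable, ask whether S0859 still reduces the CO2 response compared with DMSO.

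If S0859 changes baseline frequency, report absolute rates as well as changes, and check that slightly raised potassium can still accelerate the rhythm. This helps distinguish altered chemosensitivity from a ceiling or general depression. The drug also inhibits monocarboxylate transporters, so a few preparations with the inexpensive inhibitor 4-CIN are a worthwhile comparison.

If S0859 is too expensive, DIDS at 100 to 200 µM is the fallback, although it also blocks anion exchangers and chloride channels and misses some NBC activity. I'd skip bicarbonate-free HEPES, because it changes the stimulus you are studying.

A reduction that persists in gabazine would be consistent with an NBC contribution without identifying the cell type. Otherwise, report that NBC and GABA-A inhibition haven't been distinguished. A negative result is weaker, since you can't confirm that the drug reached its target in thick tissue.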